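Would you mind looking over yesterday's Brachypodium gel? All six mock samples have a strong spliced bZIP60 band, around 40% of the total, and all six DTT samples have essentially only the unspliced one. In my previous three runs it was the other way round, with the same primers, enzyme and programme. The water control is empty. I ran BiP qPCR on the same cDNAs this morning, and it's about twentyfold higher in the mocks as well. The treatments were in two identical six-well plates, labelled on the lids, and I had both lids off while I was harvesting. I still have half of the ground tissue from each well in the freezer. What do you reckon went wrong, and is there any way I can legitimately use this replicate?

Almost certainly the lids were swapped. All twelve samples are reversed, and BiP agrees with the splicing, so the PCR is reporting real stress in the samples labelled mock. The other possibilities are that DTT went into the wrong plate or that the tube sets were switched during extraction or cDNA synthesis.

Re-extract two or three frozen samples per group. If they come out the expected way round, the switch happened after grinding, and you can redo all twelve and use them normally. If they are still reversed, it happened earlier, and the tissue's expression pattern can't independently establish which treatment it received.

In that case, look for evidence such as a mark on a plate base, a photograph or leftover medium. Ellman's reagent turns strongly yellow with DTT, although a negative in old medium means little because DTT oxidises. If that identifies the treated plate and you can trace your tubes to it, relabel and document the correction.

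Otherwise, I'd exclude this replicate, record why and repeat it. Relabelling from splicing or BiP would use the result to define the treatment, and you already have three good runs. The cDNA is still useful for testing primers. Next time, label the bases and harvest one plate at a time.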